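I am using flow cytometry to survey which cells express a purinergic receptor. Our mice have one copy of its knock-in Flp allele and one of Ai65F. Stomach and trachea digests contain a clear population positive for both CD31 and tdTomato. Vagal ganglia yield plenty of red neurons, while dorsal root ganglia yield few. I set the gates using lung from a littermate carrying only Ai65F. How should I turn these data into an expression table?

Treat the red endothelial population as probable background for now. Ai65F has its own promoter and can produce tdTomato in tracheal, gut and bladder vessels without Flp. A cytometer detects that protein just as a microscope does, and lung can be clean in the same mouse.

1. Most importantly, run reporter-only samples of every tissue in your table. Use mice with one reporter copy, and match digestion, staining and detector settings. The vascular evidence is qualitative and the mechanism unknown, so you need your own comparison.

2. Compare genotypes within each cell type. Neuronal label may require Flp even when endothelial label does not. If control endothelium from the same organ is clean, investigate your signal as driver-dependent.

3. Leave shared populations out of the table, and state that they also appeared without Flp. They might still express the receptor, but you would need an independent assay, such as in situ hybridization, to show it.

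4. Reserve developmental explanations for populations that require Flp. Sorting red cells and finding no receptor transcript cannot distinguish past expression from leak.

5. Validate each tissue by measuring single-cell transcripts or agonist responses in both red and dark cells. Predictive value is the number of red, assay-positive cells divided by all red cells. Sensitivity is that same number divided by all assay-positive cells. If you sort equal numbers of red and dark cells, weight them back to their original frequencies. Good vagal sensitivity can coexist with missing most expressing dorsal root neurons, so do not enter those ganglia as negative.

6. Where label stays sparse, test agonist responses in intact ganglia to exclude dissociation or culture artifacts, and try another reporter. If that is equally sparse, suspect the driver, which may make too little Flp in weakly expressing cells. Two driver copies might help, although that remedy is untested.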